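Why would two dyes, offered together to an algal cell, turn up in different vesicles? It looks like sorting. Yet the cell wall probably just holds one dye back longer. Give both time to soak through on ice, while uptake is paused, and most of the mismatch disappears. A fact about delivery can pass for a fact about biology.

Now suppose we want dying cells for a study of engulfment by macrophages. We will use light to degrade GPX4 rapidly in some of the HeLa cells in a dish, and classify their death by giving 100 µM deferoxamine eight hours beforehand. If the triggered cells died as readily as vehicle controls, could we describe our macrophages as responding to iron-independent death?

Notice that we would be trusting a compound in the bath to have arrived inside. If it hasn't, its target looks dispensable, however essential it is. Our wall is the plasma membrane, and our lagging dye is deferoxamine, which enters slowly by endocytosis. The triggered cells probably die using iron it hasn't reached, so we could mislabel the whole study.

You might think eight hours would do what soaking does for the alga. There the comparison breaks down. Even after that long, deferoxamine can leave triggered cells unprotected while stopping death from spreading to their neighbors.

Not every lab finds this, so test it before naming the death. Run 100 µM 2,2′-bipyridyl, which crosses membranes, alongside deferoxamine, starting perhaps an hour before the light. Count triggered cells apart from neighbors. Rescue by bipyridyl would support iron dependence, but it binds other metals too, so corroborate with 3–5 µM ferrostatin-1, also added before illumination.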